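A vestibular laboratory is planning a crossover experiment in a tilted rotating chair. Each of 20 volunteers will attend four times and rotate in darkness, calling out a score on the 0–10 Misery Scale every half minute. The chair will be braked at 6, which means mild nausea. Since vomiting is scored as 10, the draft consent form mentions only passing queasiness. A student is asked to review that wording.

Misery scores put symptoms in order without measuring the time between them.

**1. How much warning does a 6 give?**
It gives none you can depend on. Retching or vomiting can follow within 30 seconds, even after steady scores.

**2. What should the form say?**
It should describe vomiting as expected. Provisionally allow for a quarter of volunteers, about five, to retch or vomit across their visits. Evidence is thin and concerns linear motion, so pilot the chair, recording through recovery.

**3. What if vomiting is unacceptable?**
Brake at 5 or higher, or more cautiously at 4. Neither untested cutoff guarantees prevention.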